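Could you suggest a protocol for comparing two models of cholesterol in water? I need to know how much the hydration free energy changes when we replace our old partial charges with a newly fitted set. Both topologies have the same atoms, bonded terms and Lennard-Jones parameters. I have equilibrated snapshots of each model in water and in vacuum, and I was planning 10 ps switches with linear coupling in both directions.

Go ahead with linear coupling. Fast switches run into trouble when a bulky solute grows into space that water still occupies, forcing it out late. That is when enveloping distribution sampling, with negative s and a moving energy offset, earns its extra setup. Your Lennard-Jones parameters never change, so the cavity exists throughout and you should expect little gain.

Apply the Bennett acceptance ratio to each environment, then subtract the vacuum result from the water result. Confirm that the forward and negated backward work distributions overlap, and lengthen the switches if they barely do.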